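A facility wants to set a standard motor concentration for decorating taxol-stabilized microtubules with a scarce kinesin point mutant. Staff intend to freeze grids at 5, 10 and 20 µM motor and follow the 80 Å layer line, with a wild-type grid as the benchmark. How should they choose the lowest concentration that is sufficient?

Choose by motor density in summed segments. Each bound head contributes a wave to the 80 Å line. Regularly placed heads reinforce one another, whereas displaced heads partly cancel, so even full coverage can give a weak line. Those heads still add mass outside the wall, although blurred. N255K seems to behave this way, but other mutants need checking.

Therefore, align intact segments and sum equal numbers from similarly imaged mutant, wild-type and bare microtubules. Confirm binding by co-sedimentation, then take the lowest concentration whose outer density approaches wild type.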